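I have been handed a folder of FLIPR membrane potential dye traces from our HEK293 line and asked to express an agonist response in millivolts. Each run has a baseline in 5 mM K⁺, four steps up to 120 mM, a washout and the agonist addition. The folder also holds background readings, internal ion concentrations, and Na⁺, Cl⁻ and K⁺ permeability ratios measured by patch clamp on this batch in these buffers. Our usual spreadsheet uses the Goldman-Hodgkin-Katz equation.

These traces arise because added K⁺ depolarises the cells and more dye enters, so the scale depends on the voltage I assign to each step. With borrowed permeabilities, I would worry that overstated Na⁺ and Cl⁻ terms had narrowed the voltage span and shrunk every answer. Ours were measured in these very cells and buffers, so that worry does not apply. I will use the spreadsheet as usual, fit the logarithm of background-subtracted fluorescence against calculated voltage, and divide the agonist's log fold change by that slope.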